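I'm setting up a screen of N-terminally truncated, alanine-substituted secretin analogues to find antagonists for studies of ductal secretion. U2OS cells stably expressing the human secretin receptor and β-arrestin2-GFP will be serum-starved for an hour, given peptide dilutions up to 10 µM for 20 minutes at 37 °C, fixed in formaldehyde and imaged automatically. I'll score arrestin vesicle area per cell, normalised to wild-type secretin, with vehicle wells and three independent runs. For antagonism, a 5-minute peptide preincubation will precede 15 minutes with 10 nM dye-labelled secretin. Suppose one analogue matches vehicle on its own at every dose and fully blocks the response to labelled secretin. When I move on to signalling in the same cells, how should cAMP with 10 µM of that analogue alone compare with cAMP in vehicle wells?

Your two readouts need very different amounts of receptor activation. Visible arrestin vesicles require a substantial fraction of receptors to be phosphorylated, bind arrestin and internalise, with little amplification. In contrast, each active receptor turns over many Gs molecules, and cyclase amplifies that again. The secretin receptor couples very efficiently to Gs, and a stable overexpressing line usually has a large receptor reserve.

That could hide a weak partial agonist, and the gap is probably large enough here. As a rough estimate, secretin may be a hundredfold or more potent for cAMP than for arrestin in such cells. An analogue with only one percent of its efficacy could then disappear into imaging noise yet give substantial cAMP at full occupancy. Blocking 10 nM secretin suggests high occupancy, but a partial agonist would block that response too. Removing N-terminal residues greatly reduces efficacy without reliably abolishing it, although a deep truncation could be truly silent.

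I would therefore expect cAMP with 10 µM analogue to be above vehicle, probably below the secretin maximum, with the size impossible to predict from your images. Run a cAMP concentration series alone and against a submaximal secretin dose, including parental U2OS cells to check receptor dependence. A partial agonist will raise basal cAMP and pull the secretin response down only to its own plateau. For now, call it a blocker of arrestin recruitment, and test it in ductal cells with native receptor levels, since secretion follows cAMP and could be stimulated by it.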